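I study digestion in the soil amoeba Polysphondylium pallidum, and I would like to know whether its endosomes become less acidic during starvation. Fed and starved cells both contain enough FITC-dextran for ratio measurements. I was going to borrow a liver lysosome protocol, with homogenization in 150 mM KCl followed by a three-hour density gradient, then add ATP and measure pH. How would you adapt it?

I would change the homogenization medium first. In the related amoeba Dictyostelium, endosomes can stick together and lose acidity once monovalent ions exceed about 25 mM, probably because cations enter in exchange for protons during cold handling. If yours behave similarly, both samples could approach the buffer's pH and conceal a starvation effect.

Begin with 210 mM sucrose, 20 mM HEPES free acid, 6 mM each of K₂SO₄ and NaCl, and 1 mM each of MgCl₂ and fresh dithiothreitol. Set the pH to 7.3 using Tris. Maintain that sucrose concentration at every stage.

Replace the long gradient with brief clearing spins and a ten-minute pelleting at 20,000×g, all at 4 °C. Read immediately in the same medium with 1 mM ATP and 10 mg/ml bovine serum albumin. Prevention matters because ATP is an unreliable cure.

Experience is mixed even in Dictyostelium, and your organism may differ. Split one batch among osmotically matched buffers of increasing salt, examine clumping and pH, and confirm with 2 µM nigericin that there is a gradient to collapse.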